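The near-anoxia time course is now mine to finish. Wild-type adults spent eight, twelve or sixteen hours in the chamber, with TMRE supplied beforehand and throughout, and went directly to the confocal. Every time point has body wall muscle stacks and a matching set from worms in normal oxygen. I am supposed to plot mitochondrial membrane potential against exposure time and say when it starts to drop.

Plotting mean cell fluorescence would be routine, but it includes hypoxia-induced protein aggregates, which TMRE also stains. Their brightness could make the decline look late or absent. I will therefore detect these puncta with fixed settings, add a margin of one resolution width, and erase them from a generous mitochondrial mask. My curve will use each animal's median leftover intensity in background-corrected slices, relative to same-day controls. Puncta counts will form a second curve. The correction is unproven, so I will also plot the uncorrected values to see what it changes.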